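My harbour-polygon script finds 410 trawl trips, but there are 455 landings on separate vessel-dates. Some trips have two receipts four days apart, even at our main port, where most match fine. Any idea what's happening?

Your script is probably merging consecutive trips when it misses a port call. Four days between receipts looks like another fishing trip, and a short turnaround can fall between pings, or the unit may go silent before it reports from inside the polygon, even where reporting in port is mandatory. Either would happen only occasionally, even at a port that usually works.

Take ten of the trips with two receipts and plot distance from port against time, marking the receipt dates. If the boat comes in around the first receipt and then returns to the grounds, you have two trips. With no positions inside the polygon, calculate spare time = gap − (d1 + d2)/v, where d1 and d2 are the distances to port before and after the gap and v is steaming speed. Split if the boat vanishes inbound and reappears outbound with time to land, corroborated by a receipt within a day or so. Thresholds are local, so tune them per port on trips that match. Put arrival d1/v after the last ping and departure d2/v before the next, since cutting midway through the gap counts dock time as sea time.

If you instead see stationary positions just outside the polygon, extend it to cover that berth or anchorage. If there are positions inside but no split, look for a rule requiring several harbour pings, or a filter removing zero speeds before trips are numbered. Avoid a big buffer around everything, as passing boats will generate false trips.

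The other real possibility is one landing sold in two lots, or a receipt carrying the sale date. In that case both receipts follow the final return, with no fishing between them, and the second is often small or from another buyer. Keep the single trip and attach both receipts to it. Where the track can't settle it, use logbook dates or ask the buyer, and flag the decision as inferred.

Also count how many of the 45 extra landings these cases explain. Any with no track at all point to missing position data or mismatched vessel identifiers. You needn't reach exactly 455, but each remaining difference should have a reason, and it's worth fixing before calculating days at sea or catch per trip, since merged trips inflate both.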